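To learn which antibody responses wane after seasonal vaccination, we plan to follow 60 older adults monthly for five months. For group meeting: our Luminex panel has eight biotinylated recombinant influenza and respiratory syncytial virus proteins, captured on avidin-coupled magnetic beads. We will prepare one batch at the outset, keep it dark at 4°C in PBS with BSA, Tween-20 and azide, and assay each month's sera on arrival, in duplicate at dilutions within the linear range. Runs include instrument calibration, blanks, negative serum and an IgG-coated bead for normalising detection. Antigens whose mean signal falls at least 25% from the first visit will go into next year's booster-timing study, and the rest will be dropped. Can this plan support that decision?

The decision requires a 25% fall in signal to reflect a fall in antibody. Dilutions within the linear range address saturation, and 60 people measured repeatedly in duplicate should make random error in the mean small against that threshold. Calibration covers the instrument, while blanks and negative serum cover background.

Systematic drift is harder to dismiss, because every later sample meets older beads. A loss of only 5–6% of binding activity per month compounds to about 25% over five months. Darkness protects the dyes, azide prevents microbial growth, and avidin holds biotin tightly, but none of these ensures that a recombinant protein stays folded. Viral surface proteins can lose conformational epitopes in cold buffer, each at its own rate, and no stability data are given that exclude so slow a loss.

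The controls would not reveal it. The IgG-coated bead reports on the detection reagent regardless of the antigens' condition, and negative serum stays negative on a deteriorated bead. An unstable antigen could therefore enter the booster study with no true waning. Conversely, decay of the IgG bead would inflate normalised values and could cause a waning response to be dropped. More participants would not help, since all share the same bias.

Fresh monthly beads would substitute batch variation for ageing. A frozen positive serum would track drift, but would correct it imperfectly because people recognise different epitopes. Serum IgG, however, keeps well frozen, and a decision for next year does not need monthly results.

The plan cannot support the decision with sera assayed on arrival. Aliquot and freeze them at −80°C, prepare the beads after the final visit, and assay everything over a few days, with all of each participant's visits on one plate. The 25% rule can then be applied as intended.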